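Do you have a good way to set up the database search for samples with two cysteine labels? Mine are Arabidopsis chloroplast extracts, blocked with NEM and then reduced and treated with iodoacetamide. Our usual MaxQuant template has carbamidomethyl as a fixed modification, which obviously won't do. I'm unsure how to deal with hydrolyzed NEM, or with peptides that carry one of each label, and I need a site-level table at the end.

I'd run one search with no fixed modifications and three variable modifications on cysteine:

- Carbamidomethyl (+57.0215 Da) marks reversibly oxidized cysteines.
- NEM (+125.0477 Da) marks originally free cysteines.
- Hydrolyzed NEM (+143.0582 Da) also counts as free.

Add any missing entries under Configuration, enable their site tables, and restart. Keep methionine oxidation and protein N-terminal acetylation, with five modifications per peptide, two missed cleavages and 1% PSM, protein and site FDR. Use the whole Arabidopsis proteome, including plastid-encoded proteins.

Mixed peptides are searched automatically. Require localization probability of at least 0.75, and report unresolved cysteines as a pair, since positional isomers have identical masses.

MaxQuant writes one site table per modification. Remove decoys and contaminants, then outer-join on protein and position. For peptides with multiple cysteines, check assignments in evidence.txt. Calculate carbamidomethyl intensity divided by the sum of all three forms, flagging sites seen with only one label rather than calling them 0% or 100%.

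The labels ionize differently, so use this ratio to compare a site between conditions. For true occupancy, use light and d5-NEM next time.

Include a fully reduced, NEM-blocked control taken through the whole workflow, where carbamidomethyl reveals incomplete blocking. If identifications are low, a FragPipe open search will expose side reactions such as NEM on lysine.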